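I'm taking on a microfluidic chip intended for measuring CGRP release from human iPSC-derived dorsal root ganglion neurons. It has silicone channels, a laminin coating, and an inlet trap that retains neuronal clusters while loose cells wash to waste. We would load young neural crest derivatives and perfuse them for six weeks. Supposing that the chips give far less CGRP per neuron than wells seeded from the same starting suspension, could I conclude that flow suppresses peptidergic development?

The inlet does more than position cells, because it also selects which ones stay together. Any step that thins out a developing cell's neighbours may withdraw cues that influence its eventual identity, whether or not purification was intended.

My wells would receive the full mixture, while the chips would receive mainly neurons. If the washed-out cells favour peptidergic fate, the chips would make less CGRP, and I would accuse the flow unjustly. So the conclusion wouldn't follow. I can only suspect this explanation, though, since the dependence is known from trigeminal placodes and isn't established for neural crest derivatives.

Trigeminal placodes grown in isolation lose CGRP, probably for lack of a signal from their surrounding flat cells. The remedy there is to dissociate everything with Accutase and seed 200,000 cells/cm² on Matrigel, in medium with 2 µM forskolin, which gives neurons that release CGRP to inflammatory soup. I'll borrow the principle and test it without flow. I'll recover trapped clusters into static wells, return the washed-out cells to half of them, and match coating, medium and neuron number. If the reunited cultures show more CGRP staining and evoked release, I'll bypass the trap and load the complete mixture.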